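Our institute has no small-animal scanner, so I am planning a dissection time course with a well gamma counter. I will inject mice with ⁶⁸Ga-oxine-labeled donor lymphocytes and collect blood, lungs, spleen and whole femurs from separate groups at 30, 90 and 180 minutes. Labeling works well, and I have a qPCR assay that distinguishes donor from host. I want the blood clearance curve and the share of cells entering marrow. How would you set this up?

Add oral deferiprone before you inject the cells. A gamma counter, like a scanner, records gallium whether or not it is still inside a cell. Metal released by dying cells circulates and deposits in bone, exaggerating both quantities you want. Free-isotope or killed-cell controls can expose that contribution, whereas a chelator gets much of it excreted.

1. Give deferiprone at 26 mg/kg by gavage, 30 minutes before the cells. Both the drug and the head start matter. Deferoxamine is the choice for ⁸⁹Zr, but deferiprone works better for gallium. The schedule is three times daily until the last measurement, so your three-hour experiment needs only the first dose. Add it to your animal approval.
2. Include mice given labeled cells without deferiprone at each time point. The difference estimates removable background. Lung values should match, while the spleen may read somewhat lower with the drug.
3. Beforehand, compare label retention by live lymphocytes in deferiprone and buffer, at 30 minutes and three hours. Include detergent-lysed cells as a release control. Chelation appears to spare live cells, but confirm this for yours.
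4. Give other mice free ⁶⁸Ga with or without deferiprone. Clearance is incomplete, and these animals show how much background survives.
5. Weigh the samples, correct counts for decay, and express them as percent injected dose per gram. Convert blood qPCR to the same units with 100 × donor cells per gram ÷ cells injected. Divide the area under the radioactivity curve by the area under the qPCR curve, aiming for about one. Correlation alone would miss a proportional overestimate.
6. Flush the femurs and count marrow and bone separately. Real marrow entry should persist under treatment.

Report the deferiprone groups as your main result. The supporting evidence is thin and the dose is not optimized, so pilot it first. Reconsider if your mice have impaired kidneys or iron depletion affects your question. Remaining counts may include engulfed debris and do not establish viability.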